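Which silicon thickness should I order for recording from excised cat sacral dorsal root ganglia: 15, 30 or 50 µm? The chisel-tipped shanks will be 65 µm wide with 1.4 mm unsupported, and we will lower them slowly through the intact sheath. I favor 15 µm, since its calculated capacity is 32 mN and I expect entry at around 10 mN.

The intact sheath is what matters here. Thin chisel tips often buckle or break on it despite a threefold margin like yours, which assumes a pinned tip. Size for a free tip instead, using P = π²EI/(KL)² with K = 2, E = 169 GPa and I = width × thickness³/12. Make P at least about three times the entry force, allowing up to roughly 30 mN for entry with thicker shanks. At your length L, the three options carry about 4, 31 and 144 mN. Order the 50 µm probes.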